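**Locating brGMGT-1a in reversed-phase LC-MS**

In reversed-phase UHPLC of marine particulate extracts, the bridged, H-shaped tetraether brGMGT-1a elutes just after its unbridged counterpart, brGDGT-1a. It forms a double peak, with maxima roughly 0.4 and 0.7 minutes after brGDGT-1a. The two peaks may be isomers, but this has not been shown.

This position is easy to miss when you set up or transfer a method. Isoprenoid GMGTs do elute a few minutes before their unbridged equivalents in reversed phase, and branched GMGTs elute about 20 minutes after theirs in normal phase. Borrowing the isoprenoid order puts your search window a few minutes too early, while borrowing the normal-phase gap puts it far too late. Why the branched and isoprenoid compounds differ is unknown.

The offsets apply to one reversed-phase method, and bench experience indicates the same order in lake extracts. The behaviour is not established for other columns or gradients, peat or soil extracts, or more highly methylated brGMGTs.

**Procedure**

1. Locate brGDGT-1a (C₆₆H₁₃₂O₆, [M+H]⁺ at m/z 1022.010) as your retention anchor. As a precaution, keep mass windows near 3 ppm, because the second carbon-13 isotope peak of brGMGT-1a lies only about 9 ppm below this mass.

2. Extract the trace for brGMGT-1a (C₆₆H₁₃₀O₆, [M+H]⁺ at m/z 1019.994). Look first within the minute after the anchor, then along the whole trace. Accurate mass alone cannot identify it, because the single-ring brGDGT-1b has the same formula.

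3. Compare each candidate's MS/MS spectrum with published spectra. Keep peaks matching brGMGT-1a, using your own offsets if they lie elsewhere, and exclude those matching brGDGT-1b. If nothing matches clearly, run an extract known to contain brGMGT-1a before calling it absent. Without MS/MS, provisionally assign a double peak just after the anchor to brGMGT-1a.

4. Integrate the peaks you have assigned, including both parts of the double peak where both qualify. One workable approach is to sum [M+H]⁺, [M+NH₄]⁺ and [M+Na]⁺ where present, then normalise to an internal standard such as the deuterated betaine lipid DGTS-d9.

5. Without response factors, these areas do not give true ratios between different lipids, so use them to compare the same lipid between samples.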